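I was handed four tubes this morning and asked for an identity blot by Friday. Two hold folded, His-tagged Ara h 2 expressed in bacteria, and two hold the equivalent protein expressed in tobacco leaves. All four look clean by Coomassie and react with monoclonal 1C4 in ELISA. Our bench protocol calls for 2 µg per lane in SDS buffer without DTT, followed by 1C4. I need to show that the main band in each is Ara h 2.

Does leaving out DTT matter here? It would for natural Ara h 2 from roasted peanuts, which 1C4 can fail to see unless it is reduced, however good the ELISA or recombinant control looks. But all my tubes contain folded recombinant protein, and 1C4 detects the bacterial and plant versions with or without reduction. I will follow the bench protocol as written, loading 2 µg, transferring and probing with 1C4 at 1:1,000. Allowing for the tag, a band slightly above the natural protein's 16–18 kDa will support identity.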